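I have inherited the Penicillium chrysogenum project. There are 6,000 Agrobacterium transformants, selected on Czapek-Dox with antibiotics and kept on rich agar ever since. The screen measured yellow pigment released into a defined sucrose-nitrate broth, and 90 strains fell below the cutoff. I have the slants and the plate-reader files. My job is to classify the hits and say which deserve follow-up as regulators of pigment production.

Low pigment could just mean little mycelium. My instinct is to dismiss auxotrophs because everything came off Czapek-Dox, but those plates also carried bacteria and untransformed hyphae, which might have fed them. I cannot show that feeding happened. I can find out whether each strain grows alone.

Is it worth the effort? Their share of hits would be their collection frequency times their chance of scoring, divided by the hit rate. My hit rate is 1.5%, and a starving strain will nearly always score. A frequency of just 0.3% would therefore explain a fifth of my list. That frequency is a guess, so I need plates.

1. I will take every hit through a single spore on rich agar, confirm that it is free of bacteria, and wash its spores. Otherwise contaminants or carried-over nutrients could hide a requirement.
2. I will spot equal spore numbers on rich agar, antibiotic-free Czapek-Dox and solidified screening medium, with the parent as a control. Strains must stay apart so they cannot feed each other. After a week I will score diameter and density.
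3. I will also try sucrose, glycerol, ethanol and acetate as sole carbon sources.
4. I will label strains that thrive only on rich agar as candidate auxotrophs, those weak everywhere as generally impaired, and those failing on certain carbon sources as likely utilization mutants.
5. I will give candidates pooled amino acids, vitamins or nucleobases, then single compounds, and swap nitrate for ammonium to catch assimilation defects. Poor growth alone cannot identify a biosynthetic gene, since peroxisome mutants can look similar.
6. I will weigh biomass from screening broth and see whether supplementation brings back both growth and pigment.

My report will give counts for every class. Pale strains with normal biomass go forward first, and any gene assignment will need complementation or an independent deletion.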